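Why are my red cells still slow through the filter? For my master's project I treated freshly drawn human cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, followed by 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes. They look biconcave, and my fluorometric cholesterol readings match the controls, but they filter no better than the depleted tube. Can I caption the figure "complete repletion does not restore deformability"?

Most people would rerun the cholesterol assay, but it would pass these cells again. That regimen can replenish content while leaving the rim without its cholesterol-enriched domains, even in biconcave cells.

Stain unfixed control, depleted and repleted cells with the cholesterol sensor mCherry-D4 at 0.55 µM for 25 minutes at 20 °C. Wash, mount identically and image promptly on a confocal. Count spots per face, then calculate rim spots over total spots. Write "complete" only if both match your control replicates. If rim spots are missing, write "content restored, rim domains not restored".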